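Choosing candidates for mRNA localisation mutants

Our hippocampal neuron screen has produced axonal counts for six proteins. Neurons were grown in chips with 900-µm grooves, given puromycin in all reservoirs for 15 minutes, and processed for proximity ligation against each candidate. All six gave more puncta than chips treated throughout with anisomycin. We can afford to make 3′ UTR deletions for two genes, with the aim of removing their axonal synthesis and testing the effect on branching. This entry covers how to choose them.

Do not rank on the existing counts. They show new protein in axons, but leave its source open. Fast transport can cover 900 µm in 15 minutes, and even slight export from highly productive cell bodies could put the wrong gene first. Global anisomycin suppresses both sources and cannot separate them.

1. **Repeat the pulse with puromycin on the axonal side only.** This matters most, because it ties the label to the compartment that the mutants are meant to affect. In every condition, keep less medium on the treated side so that flow opposes leakage, use the same pulse, and fix at once.
2. **Inspect the cell bodies in those chips.** They should be essentially blank. Reject chips where they are labelled, since isolation has failed.
3. **Pulse only the somatic side of sister chips.** Image both sides. Somatic puncta show that labelling worked, while axonal puncta reveal crossover, whether from exported protein or spreading puromycin.
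4. **Pretreat axons with anisomycin, then label them.** This supplies each antibody pair's background.
5. **Give axons alone the relevant siRNA for about 24 hours.** A fall in puncta supports target specificity.
6. **Count puncta per tubulin-positive area.** Match distances from the grooves and use independent cultures. Call the axonal densities from steps 1, 3 and 4 A, S and B. Estimate the importance of crossover as (S − B)/(A − B). Never subtract S from A, because cell bodies received no label in A.
7. **Choose among candidates with A above B and blank cell bodies.** Favour those where A also exceeds S. Where crossover is large, shorten the pulse and remeasure before cloning.

Run step 3 for all six proteins. Evidence for crossover is narrow and its mechanism is unknown. Soluble proteins may show less than membrane proteins, so one candidate's ratio cannot stand in for another's.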